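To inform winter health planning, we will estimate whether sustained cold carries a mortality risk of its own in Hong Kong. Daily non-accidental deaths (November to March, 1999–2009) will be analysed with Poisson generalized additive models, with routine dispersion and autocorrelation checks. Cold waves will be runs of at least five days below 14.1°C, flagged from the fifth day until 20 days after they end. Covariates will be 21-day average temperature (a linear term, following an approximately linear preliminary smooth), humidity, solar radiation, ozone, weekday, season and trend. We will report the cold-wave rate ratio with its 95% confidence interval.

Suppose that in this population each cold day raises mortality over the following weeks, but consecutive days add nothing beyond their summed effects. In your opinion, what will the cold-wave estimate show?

If this analysis announced a cold-wave effect that wasn't there, I would look first at the temperature adjustment, because the flag could collect whatever that term misses while dispersion and autocorrelation looked fine.

One route is curvature. If mortality steepened at the coldest temperatures, a straight line would underpredict deaths during cold waves. But the preliminary smooth is approximately linear. A smooth of averages could hide some curvature in the daily response, although I would expect little to remain once the average has absorbed the overall coldness of each spell.

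The other route is lag shape. A 21-day average weights every day equally, whereas the real effect probably peaks in the first week and then fades. The model would then underpredict deaths during and just after a wave, and overpredict them later. That would worry me if the flag covered only the early part. Here it continues until 20 days after the wave, so it spans both errors and they largely cancel. Omitting the first four days leaves some imbalance, but my rough estimate of the net bias is a percent or so, probably comparable to the sampling uncertainty. A convincing false effect would need several percent.

I therefore expect a cold-wave rate ratio close to 1, with a 95% interval that probably includes 1, while the temperature term shows clearly higher mortality with cold. For planning, that would mean that cold waves do cause excess deaths, but that their toll is accounted for by the accumulated cold days, with no detectable extra penalty for persistence.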